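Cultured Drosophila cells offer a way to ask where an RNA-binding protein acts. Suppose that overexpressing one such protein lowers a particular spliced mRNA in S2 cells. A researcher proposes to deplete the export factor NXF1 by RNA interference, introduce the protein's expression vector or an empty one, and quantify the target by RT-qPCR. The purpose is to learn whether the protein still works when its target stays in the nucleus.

Most people would compare the two vectors directly and take no difference to mean that repression needs export. That reading fails if the block has already removed the target. In budding yeast, mex67-5 depletes spliced RPL22B and masks repression, which deleting RRP6 uncovers. Laboratories differ on this, and it is not established in fly cells.

Begin by measuring the spliced target in empty-vector cells at several times during NXF1 depletion, against a stable reference RNA. Choose a harvest when old cytoplasmic message has largely decayed. If a severalfold decrease is still measurable, use the direct comparison.

If the control is nearly undetectable, try depleting Rrp6 too, alongside each single knockdown. The signal must rise, and a known repressor must lower it again. Otherwise, try a briefer block or another assay.

While the control is plentiful, measure spliced and unspliced RNA separately. Calculate 1 − overexpression/empty vector from matched, normalised spliced amounts, and compare it with unblocked cells. If repression persists and in situ hybridisation confirms retention, conclude that the protein acts in the nucleus.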